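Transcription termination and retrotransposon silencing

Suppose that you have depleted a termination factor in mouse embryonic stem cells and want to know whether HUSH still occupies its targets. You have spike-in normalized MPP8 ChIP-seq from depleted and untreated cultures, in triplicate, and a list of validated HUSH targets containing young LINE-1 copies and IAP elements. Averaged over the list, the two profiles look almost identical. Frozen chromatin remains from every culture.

A flat MPP8 average does not show that HUSH has stayed. MPP8 also binds chromatin without HUSH, especially at TRIM28-bound LTR elements, and both forms can occupy one validated target. Independent binding can therefore grow enough to conceal or reverse a loss. Replicates and spike-ins cannot tell the two forms apart.

1. Profile TASOR, the defining subunit, alongside MPP8 in untreated and depleted cells. Its antibodies are troublesome, so an endogenous tag is worth making even though it requires fresh cultures.
2. Classify untreated peaks as TASOR plus MPP8 or as MPP8 alone. Do not substitute H3K9me3, which many TASOR sites lack.
3. Subdivide by TRIM28 occupancy, then by H3K9me3 and repeat family, keeping LINE-1 and LTR elements apart.
4. Calculate log2(depleted/untreated) from normalized signal for each protein in each class.

Read HUSH occupancy from TASOR. Where TASOR falls and MPP8 rises, report HUSH loss with increased independent MPP8 binding. A parallel gain at TRIM28-bound, MPP8-only sites supports that reading. Until TASOR is measured, HUSH occupancy at TRIM28-bound targets remains unresolved.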